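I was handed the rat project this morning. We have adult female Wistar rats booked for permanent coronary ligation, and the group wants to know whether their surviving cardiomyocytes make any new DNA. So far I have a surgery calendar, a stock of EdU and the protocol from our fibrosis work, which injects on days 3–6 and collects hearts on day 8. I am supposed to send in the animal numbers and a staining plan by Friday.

My first decision is when to inject, since each dose catches only cells replicating soon afterward. The fibrosis schedule suits interstitial cells. In ligated adult male FVB/NJ mice, cardiomyocytes peak around days 12–15, and week one yields about a tenth of that or less. Copying our protocol could hand me a false negative.

That timing is thinly supported even in mice, and rats might respond earlier, so I need a pilot.

1. I will assign separate groups to days 2–5, 6–9, 10–13, 14–17 and 18–21, with shams. Each gets four daily intraperitoneal injections and is harvested two days after the last. The mouse dose is 200 µg, so I will agree on a rat dose with our veterinarian and hold it constant.
2. I will cut five sections per heart, 500 µm apart, beginning at the ligature.
3. I will mark cardiomyocyte nuclei with an intronic RNAscope probe for rat Tnnt2, ideally with 20 probe pairs, and then develop the EdU. A cytoplasmic stain could trick me into counting adjacent interstitial nuclei.
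4. For each zone, I will calculate 100 × double-positive nuclei / all probe-positive nuclei. I must include survivors inside the infarct, which in mice label about four times as often as border cells.
5. My relative counting error is about 1/√k for k positives, so 20% needs 25. At mouse peak rates, near 0.5% and 2%, that means roughly 5,500 border or 1,300 infarct nuclei. Each rat is one replicate.
6. I will check that sham and remote cardiomyocytes are nearly blank, and that interstitial labeling confirms delivery.
7. I will co-stain for phospho-histone H3 and look for condensed chromosomes, since EdU cannot establish division and scattered foci may mean only late G2.

Friday's request will cover the pilot, and its best window will set the main experiment.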